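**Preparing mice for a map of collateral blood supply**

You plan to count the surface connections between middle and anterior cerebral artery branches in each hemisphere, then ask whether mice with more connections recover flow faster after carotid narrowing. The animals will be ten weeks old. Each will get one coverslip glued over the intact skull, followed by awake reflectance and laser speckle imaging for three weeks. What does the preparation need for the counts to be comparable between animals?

**Likely trouble.** Cyanoacrylate or a Metabond-like methacrylate, spread in one layer and covered while wet, leaves permanent blind patches. A connection beneath one goes uncounted, so a poor window can pass for a poorly connected brain.

**Remedy.** Mount the glass with Norland Optical Adhesive 61 (NOA61), which leaves fewer patches and reveals more surface vessels.

1. Clean and dry the bone. Use no chemical pretreatment.
2. Place a little NOA61 centrally and clear its bubbles.
3. Lower a 10 mm coverslip, 0.13–0.16 mm thick, and fill from the rim.
4. Search under magnification and remove every remaining bubble. Take the most care here, because this adhesive bubbles readily and curing locks bubbles in.
5. Shield the eyes and cure at 310–330 nm for two to five minutes. Stop once it is solid, as curing can produce heat.

Expect four usable weeks in mice aged 8–16 weeks, possibly with mild clouding after the second.

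**Is it sure to work?** No. Results differ between labs, and NOA61 has not been shown to outperform layered cyanoacrylate or genuine Metabond. Staying liquid until illuminated may be what helps, but thin coats of your usual glue might do equally well.

To check, make about three full-size windows by each method on fresh surplus cadavers. An hour later, have someone unaware of the method score the obscured fraction under magnification. Believe a difference only if it exceeds the spread within each method. This ranks the methods without explaining the difference. If both are badly patchy, work on bone preparation and bubble removal. Living bone may behave differently, so inspect your first mice weekly.

**What to choose.** Keep your current method if it already gives uniformly clear windows in live mice for the whole experiment. Otherwise, prepare this cohort with NOA61.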